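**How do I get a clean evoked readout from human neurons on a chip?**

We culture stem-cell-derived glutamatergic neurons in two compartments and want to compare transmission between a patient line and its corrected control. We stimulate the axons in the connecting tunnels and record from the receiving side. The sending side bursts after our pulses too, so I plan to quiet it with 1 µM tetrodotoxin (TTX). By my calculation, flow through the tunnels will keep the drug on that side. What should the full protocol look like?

**Best answer:** A quick run of that plan could make both lines seem to transmit poorly when you have actually disabled their axons. TTX on the sending side can remove something like nine in ten evoked responses, even against a flow calculated to exclude it. It probably reaches the stimulation site because tunnels full of axons do not behave like empty ones. Normal spontaneous firing on the receiving side does not rule this out.

**Use glutamate receptor antagonists instead.** They stop backward-traveling spikes from igniting a burst, and a little seepage into the tunnels leaves conduction intact.

1. Record untreated spontaneous and evoked activity. Try 200 biphasic pulses of ±800 mV, 260 µs per phase, spaced 3 seconds apart.
2. Put 50 µM CPP and 50 µM CNQX in the sending compartment.
3. Hold the receiving side's fluid about 2 mm higher. Pressure is density × gravity × height difference, so this gives about 20 Pa. Go by height, since volumes mislead when wells differ in shape.
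4. Discard the first 20 minutes after pipetting, and run a drug-free exchange as a control.
5. Repeat the train, counting spikes per electrode at 10–300 ms in both compartments. Sending responses should disappear and receiving responses should remain. If the latter decline, look for antagonist leakage.
6. Inspect the sending electrodes for intrinsic firing and directly evoked antidromic spikes, which these drugs spare.

The receiving response may peak somewhat earlier. Spontaneous bursting may also shift, so analyze large and small bursts separately. Your counts include local recurrent activity, and a monosynaptic claim needs early, time-locked spikes that vanish when you block receptors on the receiving side.

Support for this approach is limited and comes from mouse neurons in one device design. Confirm step 5 in each line before comparing them, especially if other transmitters might drive your cultures.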